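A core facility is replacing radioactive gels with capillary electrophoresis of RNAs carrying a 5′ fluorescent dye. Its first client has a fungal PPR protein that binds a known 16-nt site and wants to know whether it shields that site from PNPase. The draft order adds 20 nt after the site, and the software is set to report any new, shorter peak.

**1. What should change in the order?**

The RNA should finish with a 3′ hydroxyl, 0–1 nt beyond the site. Whatever the detector, a tail can let PNPase run through bound protein, leaving no stalled product.

**2. Which peak matters?**

Measure the full-length peak after digestion, relative to a protein-only sample. Seek boundary peaks separately, using Dis3 and tailed RNA.

**3. How should the facility validate this?**

Support is sparse and reports conflict, so it should try both designs. Survival should increase with protein, while BSA and nonbinding-RNA controls should be digested.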